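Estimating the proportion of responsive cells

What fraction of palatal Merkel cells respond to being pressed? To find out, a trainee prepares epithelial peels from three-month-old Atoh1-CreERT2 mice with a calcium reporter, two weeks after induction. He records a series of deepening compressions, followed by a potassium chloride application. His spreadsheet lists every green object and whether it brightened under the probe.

Dividing responsive objects by all green objects assumes that green means Merkel. In the adult palate, this driver can mark predominantly other epithelial cells, which have compression responses of their own. Both numerator and denominator may therefore count the wrong cells.

The trainee should first co-stain whole mounts for GFP and keratin 8, a Merkel marker, and calculate specificity as double-positive cells divided by all GFP-positive cells. Areas can replace counts where cells merge. The mislabeling has not been examined across many reporters or schedules, so his line is usable if specificity is nearly complete. Otherwise, he should move to VGLUT3-Cre with GCaMP6f and repeat the stain.

He should then score only individual cell bodies about 9–12 µm across, leaving out ragged patches and cells that stay bright. Among those activated by 75 mM KCl, he counts the fraction that also responded to compression. A value near one in five would be unsurprising. Without confirmation of identity, his present spreadsheet describes only labeled epithelial cells.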